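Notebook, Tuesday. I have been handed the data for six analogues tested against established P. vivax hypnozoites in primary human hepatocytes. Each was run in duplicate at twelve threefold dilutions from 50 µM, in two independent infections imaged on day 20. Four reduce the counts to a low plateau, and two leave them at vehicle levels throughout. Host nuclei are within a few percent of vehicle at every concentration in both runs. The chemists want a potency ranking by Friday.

I should fit ordinary sigmoids to all the points for the four active analogues and report the other two as inactive up to 50 µM in this assay.

I would hesitate over a flat result if the compound were harming the hepatocytes. Damaged hypnozoites are counted until cleared, and clearance appears to depend on host health, so toxic doses can bring the count back up. Roughly 20% nuclei loss would make me leave a well unresolved and look at lower doses. Here the nuclei match vehicle across the whole range, in both infections, so that explanation has no support. A day 20 readout also allows time for slow clearance.

I will calculate inhibition as 100 × (vehicle − test)/(vehicle − positive control), fit each run, and rank the four by EC50, giving maximum inhibition and the agreement between runs alongside. There are no points to exclude and no extra dilutions to request. For all six, I will list the concentration causing 20% nuclei loss as greater than 50 µM. Then the table can go to the chemists.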